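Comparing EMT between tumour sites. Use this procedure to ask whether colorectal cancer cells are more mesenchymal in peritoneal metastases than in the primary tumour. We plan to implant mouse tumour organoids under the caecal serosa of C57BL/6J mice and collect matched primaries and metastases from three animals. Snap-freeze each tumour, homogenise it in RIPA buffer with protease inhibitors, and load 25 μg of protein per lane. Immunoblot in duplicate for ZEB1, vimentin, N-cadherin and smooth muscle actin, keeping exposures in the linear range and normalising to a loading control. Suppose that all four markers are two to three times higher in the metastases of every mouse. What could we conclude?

Your 25 μg represents very roughly 100,000 cells of all types, so the question is which ones supply the signal. Fibroblasts and activated mesothelial cells can express all four markers, leukocytes add vimentin, and vessel walls and caecal muscle add smooth muscle actin. Largely epithelial cancer cells usually contain much less.

As a rough illustration, let stroma carry 20 times as much marker per microgram as cancer cells. A primary with 10% stroma gives 2.0 + 0.9 = 2.9 units, while a metastasis with 35% gives 7.0 + 0.65 = 7.65. That is a 2.6-fold rise with no change in the cancer cells. With stroma fixed at 10%, they would need about a sixfold induction to match it. Such differences in composition are plausible for peritoneal deposits and could recur in every mouse. Loading controls and linear exposures cannot correct for them.

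You could conclude that the metastatic tissue contains more mesenchymal protein, but not that its cancer cells are more mesenchymal. Extra stroma could explain it all. Implant fluorescently tagged organoids, then measure these markers and E-cadherin in tagged cells by sorting or co-staining. Avoid selecting on EpCAM alone, since cells undergoing EMT may lose it.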